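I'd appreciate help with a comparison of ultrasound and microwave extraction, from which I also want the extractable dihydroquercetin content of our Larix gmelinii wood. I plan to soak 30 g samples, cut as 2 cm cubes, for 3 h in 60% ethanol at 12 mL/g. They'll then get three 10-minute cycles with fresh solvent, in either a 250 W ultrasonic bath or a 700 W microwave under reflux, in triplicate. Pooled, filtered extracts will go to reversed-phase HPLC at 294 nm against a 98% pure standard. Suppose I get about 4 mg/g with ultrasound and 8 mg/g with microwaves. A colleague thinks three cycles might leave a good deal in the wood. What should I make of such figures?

The detail that stands out is the 2 cm cubes. Wood is normally milled to below about a millimetre for extractives analysis, because solvent has to get in and the solute has to diffuse out. In your samples, the centre is 10 mm from every face.

Taking a rough effective diffusion coefficient of 10⁻¹⁰ m²/s, your three and a half hours gives a diffusion distance of only 1 to 2 mm. Movement along the grain is faster, and heating helps, but larch heartwood is poorly permeable and the heated stage lasts only 30 minutes. Much of each cube will be barely extracted.

So your colleague is very probably right. Three changes of solvent at 12 mL/g would usually recover most of the compound from a fine powder. Here, fresh solvent does little for material still deep in the wood, and a few more short cycles would not fix that.

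Both figures are therefore lower bounds on the content. The ultrasound result has already missed at least half, assuming comparable samples, and there is no reason to think 8 mg/g is complete. Tight triplicates and a good standard cannot reveal what stayed behind.

The twofold difference would be real for these cubes under these conditions, but it mostly reflects transport out of large pieces. Microwaves heat the interior and bring the solvent to about 80 °C, whereas bath ultrasound acts mainly near surfaces at a lower temperature. With powder, both yields should rise and the gap could narrow considerably.

Mill and mix one batch to roughly 40 to 60 mesh, determine its moisture, and repeat the comparison with temperatures recorded. For content, analyse successive extracts separately until the last adds less than about 1 to 2% of the total, and report on a dry-weight basis. Grinding and re-extracting any spent cubes will show directly how much they retained.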